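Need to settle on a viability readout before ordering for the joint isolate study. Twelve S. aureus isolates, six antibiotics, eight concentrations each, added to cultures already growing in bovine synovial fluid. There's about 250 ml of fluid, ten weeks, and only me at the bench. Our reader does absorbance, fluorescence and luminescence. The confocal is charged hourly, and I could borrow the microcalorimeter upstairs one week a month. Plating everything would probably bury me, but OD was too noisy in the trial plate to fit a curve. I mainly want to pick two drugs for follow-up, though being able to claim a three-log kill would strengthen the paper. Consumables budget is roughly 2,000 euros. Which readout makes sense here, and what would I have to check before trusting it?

Use resazurin fluorescence to rank the drugs, then plate only the best two. It is cheap and less affected by clumping than OD, but a three-log kill needs colony counts.

Your 576 conditions at 100 µl, run twice with controls, need about 145 ml. Allow two weeks for validation, four for screening and three for confirmation, leaving one spare.

Check these first, using two isolates:

1. Measure background in sterile fluid, with and without each drug.
2. Compare signal with counts to find the working range. Start with 20 µg/ml resazurin and read repeatedly over four hours, since over-reduction lowers fluorescence.
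3. Plate some treated wells for every drug, because suppressed metabolism can resemble death and skew the ranking.
4. Confirm microscopically that trypsin or proteinase K disperses clumps before plating, and that it does not reduce recovery.
5. Set dosing time by aggregate size, which may affect killing. Shaken from 10⁵ CFU/ml, allow roughly six hours for microscopic aggregates and nine for visible clumps. Some setups clump much sooner, so check every isolate before screening.

For confirmation, count all twelve isolates at dosing and 24 hours, at one clinically relevant concentration, in three independent runs. Both aggregate sizes occur in infected joints, so test both in a few isolates before generalising a three-log claim. Dose at 10⁶ CFU/ml or more, harvest whole wells, and wash away the drug. Spot plating saves labour, but spread 100 µl for low counts.

If resazurin fails validation, try ATP luminescence, which costs more and needs a host ATP blank. The calorimeter suits follow-up kinetics, and the confocal a few illustrative images.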